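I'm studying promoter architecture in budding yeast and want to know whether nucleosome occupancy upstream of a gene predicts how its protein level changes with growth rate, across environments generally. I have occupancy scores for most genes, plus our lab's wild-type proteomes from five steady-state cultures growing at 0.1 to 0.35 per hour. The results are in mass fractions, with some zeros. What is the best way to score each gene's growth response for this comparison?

Build each score from all the suitable yeast datasets you can find, fitting them separately and weighting their slopes by precision. Any single study, including yours, leaves its own errors and conditions in the slopes. Many can point the wrong way, enough to erase or reverse a relationship with occupancy.

1. Put most of your effort into collecting data. Take wild-type, steady-state batch and chemostat series whose fastest growth is at least twice their slowest, aiming for dozens of conditions altogether. Ribosome profiling counts if synthesis is an acceptable stand-in.

2. Use one reference annotation and express everything as copy fractions. For mass fractions, divide by molecular weight and rescale each sample to sum to one.

3. In each dataset, retain genes seen in half the conditions or more. Add a pseudocount near the lowest detected fraction. Because zeros can then drive a fit, repeat with them treated as missing.

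4. Regress ln(fraction) on growth rate within each dataset, with a minimum of three conditions, and save the slope k and standard error SE. One pooled regression would confuse laboratory differences with growth effects.

5. Score genes found in most datasets as Σ(k/SE²)/Σ(1/SE²). Inspect the weights, since a short series can fit tightly by luck and swamp the rest.

6. Correlate the scores with occupancy. Alongside that result, give each dataset's own correlation and the agreement in slope signs.

7. Sample conditions at random about 100 times at each of several sizes, redo the fits and scores, and plot the correlation against the number of conditions. Noise pulls correlations toward zero, so a curve still gaining strength at the end suggests that the true association is stronger.

These scores average over environments and will not describe any one nutrient limitation. Some disagreement between datasets may also be real regulation. The cutoffs and weights are practical defaults from bacterial work, so vary them, and let step 7 show how much extra conditions help in yeast.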